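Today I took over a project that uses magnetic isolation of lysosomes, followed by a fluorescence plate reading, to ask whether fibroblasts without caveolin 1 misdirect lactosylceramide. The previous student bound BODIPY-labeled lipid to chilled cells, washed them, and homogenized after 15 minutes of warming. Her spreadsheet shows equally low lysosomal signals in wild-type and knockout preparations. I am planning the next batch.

I need to change the exposure first, because losing the slow caveolar route shows up after prolonged lipid excess. I will give 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, and chase for 1 hour before isolation. Then I will compare lysosomal fluorescence as a fraction of total, correcting for background and lysosome recovery. Her 15-minute condition becomes my control, where the genotypes should match. Since labs disagree about this effect, I will check it in several clones and confirm it by live imaging with LysoTracker.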